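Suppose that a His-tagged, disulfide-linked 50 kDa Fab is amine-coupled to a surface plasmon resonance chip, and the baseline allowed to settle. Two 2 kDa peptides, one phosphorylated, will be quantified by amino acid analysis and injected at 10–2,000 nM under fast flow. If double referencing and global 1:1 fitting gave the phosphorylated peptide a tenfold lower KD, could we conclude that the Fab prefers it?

Uncertain peptide concentrations often spoil such comparisons, but amino acid analysis deals with that. The design also places a small signal on a massive immobilised layer, where any detachment can pass for the event being measured. Gaps that cells rip in fluorescent gelatin, probably through traction, are mistaken for enzymatic breakdown in this way.

That error requires an anchor that can let go. When a Fab hangs from an anti-His antibody by one tag, antigen binding can apparently free some of it, unmatched in blanks. Off-rates then look too fast, and the phases must be fitted separately, with the downturn removed and the final level left free.

This Fab's tag, however, holds nothing. Amine coupling joins the protein covalently to the chip, and peptide binding cannot break those bonds. Fit the complete curves globally, with dissociation returning to zero, and calculate KD = kd/ka for each peptide. A tenfold difference from well-fitting curves supports a preference for the phosphorylated form.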